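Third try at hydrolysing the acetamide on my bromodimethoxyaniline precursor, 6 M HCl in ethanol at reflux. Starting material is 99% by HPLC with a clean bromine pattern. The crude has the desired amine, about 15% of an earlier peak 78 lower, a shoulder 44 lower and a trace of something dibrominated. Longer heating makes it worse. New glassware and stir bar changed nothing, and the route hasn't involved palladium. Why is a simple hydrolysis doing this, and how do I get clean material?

The hot acid is removing your bromine. Once the acetyl is off, the ring is electron-rich enough to protonate at the carbon bearing bromine and give it up as an electrophile, essentially bromination in reverse. That produces the desbromo amine (78 lower), and the released bromine attacks another molecule to give the dibromide. The shoulder 44 lower is almost certainly the chloro analogue, with its chlorine coming from the HCl. No metal is needed.

To confirm, look for a 3:1 isotope pair in the shoulder and no halogen pattern in the early peak. Then try these, in order:

1. Hydrolyse with base. Use about 10 equiv of KOH in 4:1 ethanol/water at reflux under nitrogen, and expect it to take overnight or longer. If an ortho substituent makes it sluggish, move to ethylene glycol/water at 110 to 120 °C, watching for demethylation. Dilute with water and extract directly, without an acid wash.
2. If that is too harsh, activate the amide with Boc anhydride (2 equiv) and DMAP (0.1 equiv) in THF, then remove the acetyl with LiOH or hydrazine at room temperature. The remaining Boc needs only brief treatment with cold TFA/DCM, or TMSOTf and 2,6-lutidine if even that costs you bromine.
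3. For future batches, brominate the trifluoroacetamide instead, since it comes off with potassium carbonate in aqueous methanol at room temperature to 50 °C. Alternatively, brominate later in the route with 1.0 equiv of NBS in the cold, checking the regiochemistry.

I wouldn't spend a fourth run on hot HCl. Sulfuric acid would eliminate the chloro compound but still allow bromine loss. If you must use acid, HBr is the better choice, because it supplies no chloride and the bromine it releases can rebrominate the ring. At reflux it could still move the bromine around or cleave your methyl ethers, so test it on a small scale by LCMS and NMR.

Chromatography may remove the desbromo amine from your existing crude, but the chloro analogue will probably follow the product through both columns and crystallisation, so keep that material for test reactions. Store the clean aniline as the free base, cold and dark under nitrogen, and avoid HCl in later deprotections and salt formation.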